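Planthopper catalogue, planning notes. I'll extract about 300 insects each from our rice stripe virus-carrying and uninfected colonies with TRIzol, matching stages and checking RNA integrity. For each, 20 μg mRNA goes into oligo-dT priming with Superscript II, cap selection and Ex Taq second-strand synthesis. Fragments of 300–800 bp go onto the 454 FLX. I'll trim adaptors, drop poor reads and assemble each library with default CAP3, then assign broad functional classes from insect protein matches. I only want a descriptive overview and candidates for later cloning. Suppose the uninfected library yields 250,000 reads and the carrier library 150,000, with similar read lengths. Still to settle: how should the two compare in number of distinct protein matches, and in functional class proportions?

I am sampling two broadly similar whole-body transcript pools, one with about 1.7 times as many reads as the other. Neither depth will exhaust an insect transcriptome. Abundant transcripts will appear in both, while the extra reads will pick up rarer ones and lengthen some contigs enough to gain a protein match. Distinct matches should therefore rise with depth, but less than proportionally.

Could some contigs be artefacts? Template switching can create chimeras, 454 homopolymer errors can shift reading frames, and CAP3 can merge paralogues or split alleles. To distort broad functional classes, though, these would have to be common and concentrated in particular classes or in one library. Both libraries get the same treatment, and a split or frameshifted contig usually still matches the right protein family. Counting distinct proteins limits the inflation, and later cloning will check individual candidates, so this does not threaten my overview.

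I also wonder whether infection could shift the proportions. Viral reads should be a small share after oligo-dT priming and will mostly drop out at the insect protein matching step. Host responses would have to add or remove hundreds of detected genes in a class to move it by several percentage points, which seems unlikely in a persistently infected, otherwise healthy vector.

I expect the uninfected library to give more distinct protein matches, as a rough estimate 20–40% more, and the functional class proportions to be closely similar. The plan suits a descriptive catalogue and a cloning list. I will treat matches found in only one library as mostly sampling differences, and if I want comparable counts, I can subsample the uninfected reads to 150,000 and reassemble.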